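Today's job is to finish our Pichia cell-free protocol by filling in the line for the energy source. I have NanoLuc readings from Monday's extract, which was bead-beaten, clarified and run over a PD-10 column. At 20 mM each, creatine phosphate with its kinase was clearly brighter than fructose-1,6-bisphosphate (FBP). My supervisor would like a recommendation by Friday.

Picking the brighter tube is the normal move, but our PD-10 step probably depleted small molecules that FBP needs for glycolysis. The kinase system has no such dependence. Leave Pichia extract unfiltered and FBP can come out ahead, perhaps twofold, though that remains tentative.

So tomorrow I will break more cells, keep half the extract off the column, and run both sources in both halves with NanoLuc and no-template blanks. Topping up Monday's extract with NAD and phosphate is unlikely to achieve the same thing. I will also leave NAD out of the crude reactions initially, since it can suppress yield.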